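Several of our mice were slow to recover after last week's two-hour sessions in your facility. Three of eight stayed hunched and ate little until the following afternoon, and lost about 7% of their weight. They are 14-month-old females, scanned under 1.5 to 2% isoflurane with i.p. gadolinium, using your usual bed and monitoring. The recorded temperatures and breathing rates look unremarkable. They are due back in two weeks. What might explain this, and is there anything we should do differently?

The most likely explanation is two hours of isoflurane in older mice, compounded by dehydration and missed feeding. Normal temperature and breathing do not exclude low blood pressure, and mice can also chill after leaving the bed. Less likely are irritation or injury from the i.p. injection, underlying kidney disease slowing gadolinium clearance, or a contact burn, since a heated bed can overheat the belly while rectal temperature stays normal.

Please have the vet examine the three, including the skin on their undersides, before they return, sooner and on the same day if any is still hunched, losing weight or has a swollen or tender abdomen. Compare their starting weights, anesthetic exposure and injections with the other five. Quick recovery with food and fluids favors dehydration, whereas abdominal signs suggest the injection or a burn, and persistent weight loss warrants kidney tests.

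Next time, I would give about 0.5 mL of warmed saline subcutaneously before scanning, repeated afterwards if needed. Aim for 1.2 to 1.5% isoflurane as depth allows, with supplemental oxygen and pulse oximetry, and shorten the protocol where possible. Check the gadolinium dose and dilution, and use a macrocyclic agent. We will measure skin contact temperature over the bed's heating pipes and, if it exceeds about 39 °C, warm the surrounding air so the bed can run cooler.

Recover them at 28 to 30 °C until moving normally, then keep half the cage warmed overnight, with mash or diet gel on the floor. Introduce that food beforehand so they recognize it, and weigh them daily for three days. Postpone any mouse that has not regained her weight, and if the problem recurs, we should discuss shorter sessions.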